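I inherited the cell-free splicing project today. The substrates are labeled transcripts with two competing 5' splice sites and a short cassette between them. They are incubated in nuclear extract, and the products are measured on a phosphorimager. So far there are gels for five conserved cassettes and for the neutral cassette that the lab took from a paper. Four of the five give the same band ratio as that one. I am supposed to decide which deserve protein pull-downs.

Can I drop those four? Only if the reference does nothing, and lacking exonic enhancers and silencers doesn't guarantee that. An intronic element inside it could be suppressing the intron-proximal site, in which case my four might be just as active. I'll mark them unresolved. Next I'll scan the reference and six unrelated, equal-length cassettes, including junctions, for conserved intronic and exonic motifs. Scans miss things, so I'll splice them all in triplicate. Any control that shifts as its motif predicts gets openly reclassified, and the others' average distal share becomes my zero.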